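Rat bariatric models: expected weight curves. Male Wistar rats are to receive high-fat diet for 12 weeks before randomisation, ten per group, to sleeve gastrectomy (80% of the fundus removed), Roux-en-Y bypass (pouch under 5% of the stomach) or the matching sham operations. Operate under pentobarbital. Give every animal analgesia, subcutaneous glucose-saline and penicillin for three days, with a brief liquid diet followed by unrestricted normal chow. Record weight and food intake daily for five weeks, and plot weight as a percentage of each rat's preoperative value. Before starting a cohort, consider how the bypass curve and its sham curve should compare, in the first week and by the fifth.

The bypass curve should fall further than its sham curve in the first week and remain well below it at five weeks. As a rough guide, expect bypass rats to reach 80–90% of preoperative weight in the first week or two, then level off or regain slowly. Shams should dip to roughly 90–95%, turn upward within about a week, and be near or somewhat above their starting weight by the fifth.

Both groups lose weight at first because anaesthesia, laparotomy and the liquid diet reduce intake and gut contents. Shams resume normal eating as they heal. Bypass rats have a tiny pouch and deliver nutrients rapidly to the jejunum, which raises satiety hormones such as GLP-1 and PYY. They take smaller meals and usually eat less overall, with possible further contributions from modest fat malabsorption and altered energy expenditure.

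Could the move from high-fat food to chow produce the loss by itself? Obese rats do eat fewer calories after that switch, so it may deepen the early dip and slow the shams' recovery. However, the animals are randomised from the same fattened cohort and all change diet on the same schedule. The sham curve therefore already includes that effect, and the gap between the curves measures what the bypass adds. Plan for two curves that fall together for the first few days, then separate and are roughly 15–25 percentage points apart by week five.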